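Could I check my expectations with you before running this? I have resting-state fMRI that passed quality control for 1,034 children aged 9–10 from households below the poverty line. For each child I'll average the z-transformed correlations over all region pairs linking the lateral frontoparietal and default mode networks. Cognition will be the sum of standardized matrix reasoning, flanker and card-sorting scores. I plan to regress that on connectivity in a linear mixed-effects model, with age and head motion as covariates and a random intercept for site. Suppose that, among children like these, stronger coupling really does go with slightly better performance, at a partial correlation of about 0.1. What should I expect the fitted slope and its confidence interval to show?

I start with what the connectivity score responds to: shared fluctuations in blood oxygenation. These reflect neural coupling, but also head movement, breathing and scanner differences. Restless children may score worse and have inflated correlations, which could hide a positive association. Quality control, the motion covariate and the site intercept address the main routes, so I would expect some residual bias but have no particular reason to think it would cancel the effect. If there were no association, I would expect a standardized slope within about 0.06 of zero in 95% of samples.

Could a few extreme children decide the sign? With 1,034 participants, a child lying four standard deviations out on both variables shifts the correlation by roughly 16/1,034, or 0.015. Erasing 0.1 would take six or seven such children, all pulling against the trend. That seems unlikely after quality control, especially with connectivity averaged over many region pairs and cognition summed over three tests. An influence plot should be enough to confirm it.

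That leaves ordinary sampling error. The standard error of the partial correlation is roughly one over the square root of the sample size, or 0.031. The covariates and site intercept cost little information, provided connectivity varies mostly within sites. A true value of 0.1 therefore sits about 3.2 standard errors above zero.

So I expect a small positive slope whose 95% confidence interval excludes zero: roughly 0.10 in standardized units, with an interval of about 0.04 to 0.16 and p near 0.001. For raw units, multiply by the ratio of the residual standard deviations of cognition and connectivity. Power is roughly 90%, so about one sample in ten would give an interval spanning zero, while a negative estimate would be very rare. Connectivity would explain only about 1% of the remaining variance in performance.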